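Can you knock down an enzyme that is barely there? The much-used liver cancer line HepG2 has almost no RNA for NSD1, a chromatin enzyme found in most cells. Targeting it probably produces only noise and off-target changes, which may be read as biology. A stock can be thoroughly familiar and still be atypical in the one respect that matters.

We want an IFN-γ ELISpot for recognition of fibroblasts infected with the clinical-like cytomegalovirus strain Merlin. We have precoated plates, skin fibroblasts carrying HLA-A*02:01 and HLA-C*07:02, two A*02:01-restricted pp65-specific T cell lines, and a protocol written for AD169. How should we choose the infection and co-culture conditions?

Here too, one standard stock is available to define what is normal.

| Part | Knockdown | ELISpot |
|---|---|---|
| Familiar stock | HepG2 | AD169 |
| Unusual trait | Scarce NSD1 RNA | Abundant pp65 |
| Tempting conclusion | NSD1 is redundant | pp65 resists viral evasion |

Because AD169 has an excess, copying its conditions risks overestimating the response, and empty wells might be blamed on the T cells.

With another clinical-like strain, TB40-BAC4, A*02:01-restricted pp65 recognition can be at background when T cells are first added at 48 hours, despite IFN-γ pretreatment and the absence of US2, US3 and US6. The remaining US11 probably suffices when pp65 is scarcer. For Merlin this is only a suspicion: reports are mixed, and highly active pp65-specific cells can degranulate against it.

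Choose conditions by piloting Merlin itself. With one stock, compare T cell addition at 0, 24 and 48 hours, then vary dose and T cell line separately. Include uninfected, peptide-loaded and AD169-infected targets, and select a condition where (infected − uninfected) / (peptide-loaded − uninfected) is reproducibly above zero.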